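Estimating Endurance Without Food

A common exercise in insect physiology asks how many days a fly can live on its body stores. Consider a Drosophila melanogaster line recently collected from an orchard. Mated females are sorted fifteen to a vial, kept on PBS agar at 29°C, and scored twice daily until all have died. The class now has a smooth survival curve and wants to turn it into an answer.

This curve may fall days short, because death on PBS can precede fuel exhaustion. The holidic diet's mineral base permits longer fasts, sometimes ten days, and exposes late lipid redistribution.

For one litre, supplement 20 g autoclaved agar at 60°C with buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks, add CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg).

The benefit is not widely replicated, so score both media together and assay dying flies for triglyceride and glycogen.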